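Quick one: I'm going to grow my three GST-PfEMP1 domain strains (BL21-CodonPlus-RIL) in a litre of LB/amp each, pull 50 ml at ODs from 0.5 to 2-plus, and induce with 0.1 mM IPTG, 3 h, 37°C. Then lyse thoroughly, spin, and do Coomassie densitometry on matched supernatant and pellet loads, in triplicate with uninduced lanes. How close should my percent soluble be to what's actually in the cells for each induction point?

It should be close at each induction point. As a rough guide, expect to be within about ten percentage points wherever the fusion band is clear, which is good enough to see any substantial trend with induction density.

Thorough lysis means that little soluble protein ends up in the pellet inside unbroken cells. Matched loads mean that both lanes represent the same amount of culture, and because you're comparing the same polypeptide in each, its Coomassie staining per microgram cancels. Differences in cell mass and total expression also drop out of the ratio. Your uninduced lanes let you subtract host bands at that position, and the triplicates will show the scatter.

I did wonder about LB drifting alkaline as the cultures get dense. To distort your measurement, though, the medium would have to change how the protein partitions after harvest, and you discard it before lysing everything in the same buffer. During growth, E. coli holds its cytoplasm at roughly pH 7.4 to 7.8 across the range you'd expect in these flasks. Any small effect on folding would be part of the true solubility at that induction point, and your gel would report it correctly.

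So go ahead as planned. Using background-subtracted bands in the linear range, divide the supernatant signal by supernatant plus pellet, multiply by 100, and plot that against induction OD for each construct.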